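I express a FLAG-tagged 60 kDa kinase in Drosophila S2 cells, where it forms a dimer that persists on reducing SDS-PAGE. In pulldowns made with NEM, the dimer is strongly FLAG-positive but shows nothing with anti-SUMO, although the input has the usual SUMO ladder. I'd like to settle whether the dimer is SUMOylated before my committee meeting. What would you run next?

Blots like yours arise either because SUMO is absent or because the SDS-resistant dimer buries it while leaving FLAG exposed. To distinguish these, probe released monomers. Keep one portion of beads as your usual reference and give the others prolonged incubation in reducing 2× SDS loading buffer, testing 5–60 minutes at 95°C as a first guess. Take the mildest treatment that replaces nearly all dimer with monomer, and blot it beside the reference for FLAG and SUMO. A new band near 75–80 kDa with both antibodies supports hidden SUMO.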